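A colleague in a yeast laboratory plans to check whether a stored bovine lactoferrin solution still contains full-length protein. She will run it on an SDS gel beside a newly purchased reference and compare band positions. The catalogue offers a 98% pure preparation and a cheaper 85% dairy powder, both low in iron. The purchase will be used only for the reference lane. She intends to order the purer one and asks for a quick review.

Her choice is sound. Buying on purity becomes a problem when lactoferrin has to inhibit yeasts by itself, because a very pure product can be about eightfold weaker than dairy powder even after both are stripped of iron. That use calls for measuring the lot's minimum inhibitory concentration beside another source.

This vial, however, only has to show where intact protein runs. Antifungal strength has no bearing on that, and fewer extra bands make the lane easier to read. She should order the 98% preparation and run her gel.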